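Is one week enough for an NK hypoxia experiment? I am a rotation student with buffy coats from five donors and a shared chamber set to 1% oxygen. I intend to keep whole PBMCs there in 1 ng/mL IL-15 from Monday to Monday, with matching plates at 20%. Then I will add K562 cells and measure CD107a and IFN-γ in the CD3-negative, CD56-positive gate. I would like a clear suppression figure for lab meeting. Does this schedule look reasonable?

Your 20% control changes as the week passes. Its NK cells divide, and cytokine production drops with successive divisions, while hypoxic cells barely divide and keep their output. That is the likely reason IFN-γ can be higher in hypoxia by next Monday. CD107a also evens out by then, although division explains this less well.

So challenge on Thursday, day 3, when both responses should be suppressed. Keep the PBMCs whole, because enriched NK cells tend to show little difference against K562 on either day. Run the five-hour challenge at each plate's own oxygen level. For every donor, subtract the unstimulated percentage from the stimulated percentage, then divide the 1% result by the 20% result. Plot both arms too, since a falling control can pass for hypoxic recovery.

Use the second Monday for measuring target death, which remains impaired even when degranulation looks normal.

The evidence for this schedule is thin, so try both days on a couple of donors, adding a division dye before seeding. If a late IFN-γ gap shrinks among equally divided cells, proliferation is implicated.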